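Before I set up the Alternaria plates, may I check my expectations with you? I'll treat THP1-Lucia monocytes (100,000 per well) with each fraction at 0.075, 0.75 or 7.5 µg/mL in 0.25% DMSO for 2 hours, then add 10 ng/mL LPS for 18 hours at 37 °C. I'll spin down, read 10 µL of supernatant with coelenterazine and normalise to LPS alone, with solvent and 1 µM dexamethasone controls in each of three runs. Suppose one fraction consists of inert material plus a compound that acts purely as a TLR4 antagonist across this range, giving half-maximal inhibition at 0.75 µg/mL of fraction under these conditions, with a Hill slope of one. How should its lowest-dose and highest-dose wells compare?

I'll follow the signal from the receptor. Your doses are a tenth of and ten times the half-maximal concentration, so the LPS response remaining is 1/1.1 and 1/11. Serum binding and competition with LPS are already included in a potency defined under these conditions. NF-κB then drives secretion of Lucia, which stays in the supernatant during the spin and is sampled equally from each well.

Could cell damage reduce that output? It could with an unknown Alternaria fraction, and a viability assay matters for the wider screen. Here, though, it would require a toxic activity that a pure antagonist plus inert material does not have, and the 0.25% DMSO is mild and controlled for.

I also wonder about luciferase made without LPS, which the antagonist will leave untouched. If that is roughly 5% of the stimulated signal, the top dose reads about 14% instead of 9%, narrowing the gap without changing the interpretation.

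I would expect about 91% of the LPS-induced signal at 0.075 µg/mL and about 9% at 7.5 µg/mL, so the lowest-dose wells should be about ten times brighter after subtracting the unstimulated baseline, and somewhat less than that without subtraction.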